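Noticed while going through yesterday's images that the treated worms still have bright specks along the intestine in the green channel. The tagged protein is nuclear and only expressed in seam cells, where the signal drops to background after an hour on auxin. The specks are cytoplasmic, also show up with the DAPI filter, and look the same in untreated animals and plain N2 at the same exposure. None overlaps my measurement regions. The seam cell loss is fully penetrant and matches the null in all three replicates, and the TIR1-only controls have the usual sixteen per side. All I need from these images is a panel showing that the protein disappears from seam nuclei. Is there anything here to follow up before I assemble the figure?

No, go ahead and assemble the figure. Those specks are autofluorescent gut granules, the lysosome-related organelles of the intestine. Seeing them in N2 and through the DAPI filter settles that they're unrelated to your tag.

Show treated and untreated animals at the same stage, with identical exposure and display settings. Include a matching DIC image or seam marker if you have one, and outline the nuclei so readers can see that they're still present when the signal has gone. The one-hour time point is best for this, since the cells themselves are lost later.

Crop around the seam if you like, and if granules remain in view, mark them with an asterisk and add to the legend, "Asterisks mark autofluorescent gut granules, also present in untagged N2."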